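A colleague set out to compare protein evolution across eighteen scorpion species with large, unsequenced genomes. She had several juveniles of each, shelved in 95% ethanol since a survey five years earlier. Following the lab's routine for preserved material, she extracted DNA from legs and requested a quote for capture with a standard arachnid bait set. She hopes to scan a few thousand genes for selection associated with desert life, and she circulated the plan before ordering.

Capture data arise when baits pull matching fragments out of a DNA library, so her scan would be confined to loci chosen by the kit's designers. Transcripts would give much broader coding coverage, and her juveniles may still contain them, probably protected by dehydration. Similarly preserved spiders can deliver a few thousand shared orthologs, with BUSCO recovery near 90%. Whether scorpions do so needs checking.

I recommend holding the order while she tries a few spare animals, the oldest among them. The procedure consumes them, so vouchers must stay behind. She should grind each blotted body over liquid nitrogen and extract with 900 µl of TRIzol plus 8 µl of glycogen, using more for bulky individuals. The extracts with the best Bioanalyzer size distributions go into low-input cDNA synthesis and amplification, followed by Nextera XT. She should sequence 500–700 bp fragments with 250 bp paired ends, assemble with rnaSPAdes, and remove prey and microbial sequences. Complete BUSCO counts and 3′ coverage bias will show how usable the genes are. Capture remains her fallback after repeated failures.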